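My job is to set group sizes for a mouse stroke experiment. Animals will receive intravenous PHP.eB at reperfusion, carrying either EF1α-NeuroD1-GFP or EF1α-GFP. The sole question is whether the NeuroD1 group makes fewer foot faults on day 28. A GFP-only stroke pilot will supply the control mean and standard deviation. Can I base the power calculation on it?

A pilot lacking the active gene gives me pause, since identical packaging need not mean expression in identical cells. In this very system, roughly half of the reporter's labeled cells are endothelial at a week, compared with about 1% for NeuroD1, and the cause is unsettled. Any cell-type map would have to come from the therapeutic vector in injured mice.

To mislead me, though, that difference would have to enter my calculation. I am using GFP stroke mice to predict how other GFP stroke mice walk, and the final comparison of foot faults holds whichever cells express the treatment. I will take the pilot's variability, choose the smallest worthwhile improvement, and calculate group sizes as usual.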